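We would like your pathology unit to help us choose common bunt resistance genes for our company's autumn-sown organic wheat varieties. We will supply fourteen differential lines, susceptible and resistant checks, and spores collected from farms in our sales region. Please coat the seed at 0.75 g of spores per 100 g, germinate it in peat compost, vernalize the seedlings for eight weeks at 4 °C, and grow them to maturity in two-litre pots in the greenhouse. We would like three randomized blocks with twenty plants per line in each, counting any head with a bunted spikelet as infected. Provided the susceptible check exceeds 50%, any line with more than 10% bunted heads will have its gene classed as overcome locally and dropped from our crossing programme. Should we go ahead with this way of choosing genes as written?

Will the method produce disease? I would expect so, provided germination is cool, because bunt infects before emergence and does best at around 5 to 10 °C. A warm start could let seedlings escape, but the susceptible check would reveal that. Spores from your sales region are also the relevant challenge.

Are the numbers adequate? Three blocks of twenty give 3 × 20 = 60 plants per line. Heads on one plant are not independent, so at 10% infection the standard error could approach √(0.1 × 0.9/60), or about four percentage points. That separates clear failures from clean lines, but not borderline ones.

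Does exceeding 10% mean that local spores have overcome the gene? Here I hesitate. That boundary is a convention for classifying differentials, rooted in field nurseries. Your plants would receive a heavy spore load, spend eight weeks at constant cold and then mature in pots under glass. Bunt resistance often works by stopping the fungus from reaching the developing head after it has entered the seedling, so its expression can depend on temperature and plant development. There is a risk that this regime lets some bunt through a gene that would hold on farms, and counting a single bunted spikelet gives such leakage full weight.

Wouldn't the checks expose that? The susceptible check sets only a minimum for disease pressure, so it cannot warn of an overly severe test. A clean resistant check vouches for its own resistance, but not for other genes that may respond differently to the environment.

Would an error matter? I think so, because a wrongly retained gene gets tested again during breeding, whereas a discarded one probably never does.

So should you go ahead as written? I would keep the greenhouse screen but change the decision rule. Sow the same lines and checks, coated with the same spores, in a replicated autumn field nursery in your region, and drop a gene only when it also exceeds 10% there with the susceptible check above 50%. I expect heavily bunted lines to fail in both settings, while some modestly above the threshold may hold outdoors. I am unsure how many will change class, but fairly confident that the pot result alone is insufficient grounds for discarding them.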